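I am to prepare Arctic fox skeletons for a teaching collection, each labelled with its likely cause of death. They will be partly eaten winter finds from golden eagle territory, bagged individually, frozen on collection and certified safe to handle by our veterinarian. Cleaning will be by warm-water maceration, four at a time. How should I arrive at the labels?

Infection is the usual concern, but the veterinary clearance covers that.

What bothers me is reading a cause from leftovers. Every round of removal takes clues away, and whatever is durable gets undue weight. Scavengers will have taken flesh, and maceration will take the rest. An eagle's victim could end up as a perfect skull and severed ribs, and I might label it a mammal kill, although feeding eagles cut ribs too.

So I must decide before cleaning. I'll ask collectors to note whether the jaws are closed, and I'll open each mouth before skinning. Feathers can remain inside after the wounds are eaten, probably because the fox bit back. I'll photograph any, dry them and have them identified. Then I'll skin the upper neck and shoulders, regardless of the skull's condition. Talon punctures with hemorrhage will earn the label "eagle predation", eagle feathers in the mouth with no hint of another killer "probable eagle predation", and feeding damage alone "undetermined".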